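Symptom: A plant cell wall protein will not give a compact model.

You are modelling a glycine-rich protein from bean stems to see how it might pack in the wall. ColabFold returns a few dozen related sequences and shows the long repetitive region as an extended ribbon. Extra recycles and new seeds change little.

**Possible cause:** The default MMseqs2 search may have missed sequences matching the repeats. Recycles and seeds cannot supply them.

**Fix:** Plot non-gap alignment depth along the protein. If it collapses over the repeats, run Jackhmmer on the unmasked sequence against UniRef90, small BFD and MGnify. Hits can multiply a hundredfold or more. Verify that the merged hits cover the repeats, and refold before excluding that region.

**Caution:** Improvement is not assured, as some repeats are truly disordered. Check any consistent new fold against diffraction or NMR data.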